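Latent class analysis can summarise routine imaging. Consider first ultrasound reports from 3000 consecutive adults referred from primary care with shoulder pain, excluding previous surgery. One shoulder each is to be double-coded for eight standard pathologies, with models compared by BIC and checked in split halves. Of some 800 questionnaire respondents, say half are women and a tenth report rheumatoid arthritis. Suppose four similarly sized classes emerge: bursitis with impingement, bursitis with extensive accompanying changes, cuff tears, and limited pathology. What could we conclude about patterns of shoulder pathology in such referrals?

It helps to consider what the shoulder has been through before it is scanned. It has usually been painful for weeks or months, and may have been rested or injected while awaiting the appointment. Bursal fluid can subside during that wait, whereas tears, calcification and joint degeneration generally persist. Some shoulders with limited pathology may therefore have been inflamed earlier. That matters for inferring how the pain began, but the shoulder on the day of its first scan is exactly the state you are describing.

A rheumatoid shoulder has a different history, with sustained synovial inflammation that can produce bursitis, effusion and tendon damage together. Could those patients create the class with extensive changes? If a tenth applied to the whole cohort, there would be about 300 of them, against roughly 750 people per class. Even if every one fell in that class, they would make up only 40% of it. The real share is probably much smaller, because self-report often confuses rheumatoid arthritis with osteoarthritis, and not every rheumatoid patient has active shoulder disease. They could enrich a class but are unlikely to generate it, and they belong in a consecutive referral population anyway.

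The sonographer also shapes the record, since seeing a thickened bursa may prompt a diagnosis of impingement. Such dependence can split one broad group in two, and would replicate in both halves. It is worth checking residual associations between features, although the two bursitis classes differ across several accompanying findings, so one linked pair is unlikely to explain them.

You could reasonably conclude that reported ultrasound findings in these referrals fall into four recurring, similarly common patterns, with about half dominated by bursitis, a quarter by cuff tears and a quarter showing little pathology. Provided the split halves agree, that is a sound descriptive classification. Whether the classes represent separate diseases, explain the pain or predict treatment response needs further evidence.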